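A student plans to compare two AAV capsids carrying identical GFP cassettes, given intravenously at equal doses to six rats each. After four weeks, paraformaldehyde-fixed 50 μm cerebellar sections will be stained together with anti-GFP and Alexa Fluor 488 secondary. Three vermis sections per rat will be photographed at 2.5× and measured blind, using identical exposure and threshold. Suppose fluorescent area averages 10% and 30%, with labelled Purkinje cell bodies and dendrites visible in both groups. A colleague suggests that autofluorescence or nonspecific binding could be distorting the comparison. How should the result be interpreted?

Your colleague has a real mechanism in mind, since fixed cerebellum can fluoresce in the green channel and antibodies can stick nonspecifically. What matters is whether either differs between groups. The fixation, staining run, exposure and threshold are shared, so background should be similar. It would largely cancel in the difference, though not in the ratio. If it contributed three percentage points to each, for example, the true values would be about 7% and 27%, so you would be understating the advantage.

To create the gap, background would have to cover an extra fifth of the measured area in just one group. That would take something like extensive capsid-specific tissue damage, for which you have no sign. Labelled Purkinje cell bodies with their dendrites also fit cytoplasmic GFP much better than granular lipofuscin or diffuse antibody binding.

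I would read the result as the second capsid giving more extensive GFP expression in the vermis, about threefold by area at this dose and time. An uninjected section would define the background floor, but is unlikely to change the ranking. Report it as GFP-positive area, because dendritic spread and brightness mean it need not equal three times as many transduced cells.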